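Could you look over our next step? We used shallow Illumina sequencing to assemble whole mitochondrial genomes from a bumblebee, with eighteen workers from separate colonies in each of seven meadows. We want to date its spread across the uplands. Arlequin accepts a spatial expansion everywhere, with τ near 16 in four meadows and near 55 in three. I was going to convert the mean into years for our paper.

Successive expansions can each leave a peak in pairwise differences, and chance affects which dominates locally. Arlequin can fit that peak alone and still pass, even with whole mitogenomes, so your mean may date nothing. Overlay observed and fitted distributions for each meadow, then pool meadows without major barriers between them. If both pooled peaks recur within meadows, compare your curves with 1,000 spatial coalescent simulations each of one and two expansions. Date supported peaks separately and provisionally, checking nuclear markers because secondary contact can look the same.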